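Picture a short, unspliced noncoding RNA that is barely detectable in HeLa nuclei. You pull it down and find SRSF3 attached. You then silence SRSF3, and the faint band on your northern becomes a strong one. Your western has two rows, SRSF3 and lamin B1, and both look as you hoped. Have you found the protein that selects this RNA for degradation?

Perhaps, but you removed more than you intended. When HeLa cells lose SRSF3, levels of RBM7, ZCCHC8 and MTR4 fall too. Those three are NEXT, an adaptor for the nuclear exosome. Your RNA might pile up for lack of NEXT while the bound SRSF3 was merely a passenger.

So give that western four more rows, one for each subunit and one for the core exosome protein RRP40. Read them against diluted control lysate. Unless the machinery proves intact, tell your readers that SRSF3 may act on this RNA directly, through NEXT levels, or both.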